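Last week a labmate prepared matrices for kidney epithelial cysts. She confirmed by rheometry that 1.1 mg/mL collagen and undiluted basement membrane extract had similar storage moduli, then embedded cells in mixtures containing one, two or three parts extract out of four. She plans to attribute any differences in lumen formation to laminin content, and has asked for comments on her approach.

Most people would start by matching the pure gels, as she did, but that match rarely guarantees anything about mixtures. Each network is diluted, stiffness declines disproportionately, and collagen loses connections. Her quarter-extract gel will probably hold its modulus, whereas the half and three-quarter gels will probably be softer than either ingredient. This pattern has had little testing, so she should run triplicate rheometry on every mixture with her own extract lot. In any that soften, she cannot ascribe lumen formation to laminin alone.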